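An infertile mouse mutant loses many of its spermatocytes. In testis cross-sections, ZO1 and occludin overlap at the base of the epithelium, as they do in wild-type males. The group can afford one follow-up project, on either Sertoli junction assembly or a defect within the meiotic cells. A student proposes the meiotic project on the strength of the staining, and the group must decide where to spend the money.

**What would choosing now get wrong?**

It would dismiss junctions that could be severely fragmented. Cut edge-on, broken and continuous networks can both show basal overlap.

**What should precede the decision?**

Stain whole mutant and control tubules together for ZO1. Project confocal stacks of the near junctional layer, excluding the far wall, and trace Sertoli borders face-on in several regions per animal.

**How should the outcome guide spending?**

Fragments beside connected controls keep junctions in contention, although germ cell loss might itself alter the pattern. Unbroken outlines argue against gross disorganization but leave sealing untested.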